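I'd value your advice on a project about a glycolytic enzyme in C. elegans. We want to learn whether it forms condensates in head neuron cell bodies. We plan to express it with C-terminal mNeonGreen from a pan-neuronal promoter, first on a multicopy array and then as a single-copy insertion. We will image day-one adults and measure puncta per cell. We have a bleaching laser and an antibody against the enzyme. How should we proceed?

Make your main construct with monomeric EYFP (mEYFP). In these neurons, mNeonGreen with nothing attached gathers into foci a little under a micrometre across in some cell bodies, which could pass for your condensates. Your insertion won't settle the matter, because the foci are weaker from one copy but still present. Nor should you rely on an N-terminal version, as the foci require no partner.

Here is the order I would work in.

1. Check that the EYFP plasmid carries A206K. On its own, mEYFP remains diffuse even when overexpressed. If it doesn't suit your microscope, try another monomeric GFP derivative and test it unfused. Stay away from mCherry, which aggregates in vivo.

2. Image each tag alone beside its fusion, with promoter, expression level, neurons and age matched. The difference between the tags isn't established for fusions, so you need your own comparison. Examine plenty of cells, as only some have foci. Lookalike foci from free mNeonGreen would make your puncta suspect, though not necessarily false.

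3. Use bleaching as a partial check on any mNeonGreen puncta. Expect foci of the overexpressed tag to regain only about 30% within 45 seconds, while diffuse signal returns readily. Puncta that refill readily are unlike those foci. Poor recovery leaves the question open, because vesicles and real stable assemblies behave that way too.

4. Compare the two fusions at similar expression, even if free mNeonGreen looks smooth. Give this the most effort. Puncta that remain with mEYFP don't depend on mNeonGreen.

5. If they disappear, use your antibody on worms with the untagged enzyme. Acid quenches EYFP, so a real acidic compartment could go dark, and staining will distinguish that from an artefact.

Begin with the mEYFP strain, and describe any mNeonGreen puncta as possibly caused by the tag until that strain or the antibody confirms them.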